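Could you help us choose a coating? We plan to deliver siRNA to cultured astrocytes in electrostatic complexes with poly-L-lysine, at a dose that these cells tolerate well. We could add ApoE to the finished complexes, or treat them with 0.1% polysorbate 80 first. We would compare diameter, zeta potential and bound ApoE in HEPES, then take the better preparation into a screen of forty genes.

**Reply:** Polylysine toxicity is the usual concern, but your dose is already tolerated.

I would look harder at treating a component's presence as proof that the whole assembly works. Presence is only the first requirement, and later ones can fail unseen. Bacteria given a good copy of a chromosome partition gene beside the broken one can make normal-looking amounts of its protein and still mis-sort their chromosomes, for unknown reasons.

Bound ApoE could reassure you just as falsely, leaving forty genes labelled unimportant when none was silenced. With polyethyleneimine (PEI) and hydrophobic nylon-3 polyplexes, polysorbate precoating increases ApoE binding but virtually eliminates uptake, even where size and charge look fine. For polylysine, that is a suspicion.

I would choose direct addition, starting with 12.5 µg/mL ApoE for an hour at room temperature. Keep your hopes modest, since PEI gains little and the larger benefit comes with a hydrophobic polymer. To settle the question, compare labelled complexes left bare, coated directly, given polysorbate alone and given both. Measure uptake at 24 hours, quenching surface fluorescence with trypan blue, and verify knockdown of one gene before screening.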